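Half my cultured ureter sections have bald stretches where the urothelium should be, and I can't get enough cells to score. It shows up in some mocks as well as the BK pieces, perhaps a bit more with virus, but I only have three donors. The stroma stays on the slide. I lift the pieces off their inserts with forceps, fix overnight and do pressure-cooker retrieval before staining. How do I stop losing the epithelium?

I'd suspect the forceps first, since cultured urothelium rubs off very easily. To find out, compare an H&E without retrieval against an adjacent stained section from your existing blocks.

1. If both are bald, with abrupt edges beside healthy cells, handling is likeliest. Fix the tissue on its insert, adding formalin gently down the wall, then cut out the membrane and lift by that. Coat the piece in 2% agarose before processing.

2. If only the stained section is bald, retrieval is stripping it. Use charged slides, bake for an hour at 60 °C, and retrieve in pH 6 citrate at 95 °C for 20 minutes, cooling slowly. Check that your positive control still stains.

3. If both are bald, with thin or dying cells at the margins, it was probably lost in culture. Trim excess stroma, keep the urothelium facing up and just moist, and feed from below. Fix a piece on arrival too, since donor ureters can come already denuded.

BK may add real shedding, though three donors can't settle that. Record the percentage of surface denuded, and cytospin the spent medium for large T staining, because losing infected cells would bias your scores. Meanwhile, cut extra levels about 100 µm apart to recover enough intact epithelium from the blocks you have.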